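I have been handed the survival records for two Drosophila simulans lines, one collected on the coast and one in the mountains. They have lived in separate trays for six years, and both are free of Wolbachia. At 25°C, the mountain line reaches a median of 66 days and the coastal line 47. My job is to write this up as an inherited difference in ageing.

Six years apart means they could carry different viruses. Nora is common and symptomless in melanogaster, where it can apparently fake a 30–60% advantage. That evidence is thin, so I must check these flies directly, however ordinary 47 days looks. I will screen three-week-old adults from both lines by RT-qPCR. Then I will give both lines' embryos three minutes in 3% bleach, rinse twice, and let fresh food restore bacteria, with no feces from untested flies. Reinfection is easy, so I will retest descendants and aged cohorts. My write-up waits until the gap survives cleaning.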